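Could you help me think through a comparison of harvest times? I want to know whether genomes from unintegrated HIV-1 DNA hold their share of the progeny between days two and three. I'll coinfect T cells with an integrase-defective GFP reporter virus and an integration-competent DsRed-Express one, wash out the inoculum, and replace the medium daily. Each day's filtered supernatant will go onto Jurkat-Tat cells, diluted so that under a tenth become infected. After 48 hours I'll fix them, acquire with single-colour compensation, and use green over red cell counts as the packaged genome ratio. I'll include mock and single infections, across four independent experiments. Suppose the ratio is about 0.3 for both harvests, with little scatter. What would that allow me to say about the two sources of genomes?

Green over red counts depend on how readily each reporter is detected, and GFP and DsRed-Express differ in brightness and maturation. To distort your comparison, though, that difference would have to change between harvests. Both supernatants go onto the same indicator line for the same 48 hours, with the same compensation, so any fixed bias multiplies both ratios equally and cancels. Tat drives strong expression of both reporters, and keeping infection below a tenth makes counts nearly proportional to infectious units.

You could say that genomes from unintegrated DNA held their share of the infectious progeny between days two and three, at about three for every ten from the integration-competent virus, or roughly 23% of the total as scored by these reporters. Daily medium replacement means that each harvest mainly reflects fresh production. Total output may have risen or fallen, but the two sources kept pace with each other over this interval. Report the paired day three to day two ratio, with its confidence interval across the four experiments, to show how small a change you can exclude.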